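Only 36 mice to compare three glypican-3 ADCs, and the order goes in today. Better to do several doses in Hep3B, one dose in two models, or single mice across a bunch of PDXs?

Go with Hep3B at two dose levels. It expresses GPC3 well, and doses that give partial responses are your best chance of separating three ADCs. A single dose level can make all three look equally good or equally inactive.

1. Implant all 36 and plan to enroll 32. A usual setup is female nude mice aged six to eight weeks, given 5 million cells subcutaneously in 50% Matrigel.
2. Randomize at 150 to 200 mm³ into eight groups of four: each ADC at two doses, vehicle, and a matched nonbinding ADC at the higher dose. Hep3B can establish unevenly, so use rolling enrollment. If take is poor, protect the low-dose groups and vehicle first.
3. Give one intravenous injection, with dose levels three- to fourfold apart. Reasonable starting points are 1 and 3 mg/kg for MMAE or topoisomerase I payloads, or 0.5 and 1.5 mg/kg for PBD dimers such as tesirine. Match payload dose if only drug loading differs. For different payload classes, compare similar fractions of the tolerated dose.
4. Measure tumors and weight twice weekly for six to eight weeks, and rank on depth of response and time to regrowth. Take small staggered bleeds on days 1, 3, 7, 14 and 21 to distinguish fast clearance from low potency, since exposure may diverge only after the first week.

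Keep both doses even for an ADC that barely beat the nonbinding control in culture, provided it binds specifically and internalizes. A moderate-affinity binder can sometimes win at low doses by penetrating farther and clearing more slowly.

Four per group will reveal only large differences, so analyze both doses together, favoring durable low-dose control, and settle close results on tolerability, stability and manufacturability.

One dose in two models is better if you already know a partially effective dose and want to test lower antigen density, for example in Huh7 after confirming expression by flow. Single-mouse PDX testing is best for estimating how broadly the winner works. Here it would cover only nine models with three ADCs plus vehicle, at an untested dose, so I'd save it for the next round.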